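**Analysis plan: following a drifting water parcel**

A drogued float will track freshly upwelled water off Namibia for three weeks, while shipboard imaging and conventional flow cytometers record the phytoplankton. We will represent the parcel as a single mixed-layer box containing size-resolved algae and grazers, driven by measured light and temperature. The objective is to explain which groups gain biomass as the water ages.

Each grazer will feed only on the portion of its total preference-weighted prey exceeding 0.012·V^0.27 mmol C/m³, with V its body volume in µm³. We will establish this before adjusting growth rates. Applying one low-prey refuge to every grazer can shelter the smallest algae and leave diatoms least abundant, even in rich water with credible chlorophyll. Thresholds that climb with size keep small cells grazed and give diatoms room to bloom.

Since evidence for this relationship is limited, we will test it and a common-threshold control against cytometer-derived group carbon along the drift.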